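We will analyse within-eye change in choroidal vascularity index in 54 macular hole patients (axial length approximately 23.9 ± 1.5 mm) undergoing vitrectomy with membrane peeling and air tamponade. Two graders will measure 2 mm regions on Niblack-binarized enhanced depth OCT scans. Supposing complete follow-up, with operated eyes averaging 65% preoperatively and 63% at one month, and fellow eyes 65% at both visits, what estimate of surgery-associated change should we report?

The choroid passes through several states before the second scan. During vitrectomy it experiences changes in pressure and temperature, followed by days of inflammation, postoperative drops and an air-filled vitreous cavity. A remaining bubble could degrade the image and alter binarization, but air normally clears within roughly one to two weeks. At one month the choroid is again imaged through fluid and the acute disturbance has largely settled, although recovery may be incomplete.

The light reaching it may also change. An open hole transmits extra light into the underlying choroid, and closure removes that bright strip. This could shift some pixel classifications, but the strip usually occupies a minority of a 2 mm region, and Niblack thresholding adapts to local brightness. For a hole of roughly 0.4 mm to explain the whole result, the index beneath it would have to shift by about ten points. A smaller contribution is more plausible.

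Axial length affects the true width sampled, by roughly 6% for one standard deviation here. However, each eye is compared with itself, its length barely changes, and the scale factor cancels in a ratio of luminal to total area. Magnification therefore cannot reasonably account for the fall.

The estimate to report is (63 − 65) − (65 − 65), a surgery-associated decrease of 2 percentage points at one month, or about 3% of baseline. Its confidence interval should come from the 54 patient-level differences between operated-eye and fellow-eye changes. It describes the procedure as a whole and does not establish a permanent change.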